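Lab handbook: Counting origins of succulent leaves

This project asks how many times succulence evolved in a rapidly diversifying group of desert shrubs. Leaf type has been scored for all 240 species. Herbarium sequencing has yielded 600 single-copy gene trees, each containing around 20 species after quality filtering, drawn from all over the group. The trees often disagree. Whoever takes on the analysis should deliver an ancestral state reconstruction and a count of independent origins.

1. Build trees with Asteroid, unweighted ASTER and ASTRAL-III before mapping succulence, because misplaced species can create false origins. Hybrid weighted ASTRAL leads at 20–60% random absence but can trail ASTRAL-III at 80%. Our genes lack about 92%.
2. Verify that absences are scattered, since clade-restricted loci favor support-weighted ASTRID.
3. Add Asteroid's splits to ASTRAL-III's search, which can otherwise falter beyond 90%.
4. Count origins on Asteroid's tree, usually the best of the three, then recount on the others, because these rankings rest on limited evidence.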